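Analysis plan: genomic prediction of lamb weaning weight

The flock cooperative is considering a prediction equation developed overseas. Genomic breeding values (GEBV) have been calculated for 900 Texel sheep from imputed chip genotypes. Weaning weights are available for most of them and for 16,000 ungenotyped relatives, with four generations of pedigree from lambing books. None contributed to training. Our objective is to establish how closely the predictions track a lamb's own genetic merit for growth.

These data arise from parentage noted in lambing sheds and from genotypes that are partly inferred. Errors in either produce GEBV variation that does not follow the pedigree relationship matrix, A. We will therefore estimate the GEBV's residual variance and its residual covariance with weight.

We will first fit the GEBV alone with mean, animal and residual terms. Heritability well short of one will trigger checks of parentage, sample labels and imputation.

Bivariate REML will then add weight, with fixed, direct genetic and residual effects, plus maternal genetic and maternal permanent environmental effects where estimable. Genetic covariance will be G ⊗ A, with G an unstructured 3 × 3 matrix. Starting values will be univariate variances and small covariances, with at least 5% of GEBV variance assigned to its residual.

Accuracy will be the correlation between the two direct additive effects, reported with GEBV heritability and standard errors.

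Only if the GEBV residual converges to zero will we fix it near zero and drop its covariance. Imposing this beforehand could dilute the correlation with noise or inflate it with shared residual variation. These biases are theoretical, so we will compare both fits.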